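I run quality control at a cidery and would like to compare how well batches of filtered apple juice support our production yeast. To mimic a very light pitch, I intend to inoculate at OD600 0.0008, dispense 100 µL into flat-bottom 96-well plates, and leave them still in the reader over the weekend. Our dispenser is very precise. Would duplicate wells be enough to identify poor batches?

Change the pitch and the volume before deciding on replication. Yeast seeded that lightly will settle and build little islands of growth. Your reader sees only a portion of each well bottom, so identical juice can look good or poor according to where the islands develop. Precise dispensing cannot prevent that.

Aim for a smooth carpet of yeast. Measure an exponentially growing starter in a cuvette, dilute it into juice to about OD600 0.01, and load 200 µL. At 100 µL, cells tend to heap up in the middle and around the rim. Take readings every half hour and keep the shaker off, as it can cause clumping.

These settings come from limited experience with laboratory media, so confirm them in your juice. Set up four wells each at 0.003, 0.01 and 0.03, and look underneath after about a day, or once growth is visible. Use the lightest pitch that gives a complete carpet and traces that lie together. The scatter remaining at that pitch will tell you whether duplicates suffice.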